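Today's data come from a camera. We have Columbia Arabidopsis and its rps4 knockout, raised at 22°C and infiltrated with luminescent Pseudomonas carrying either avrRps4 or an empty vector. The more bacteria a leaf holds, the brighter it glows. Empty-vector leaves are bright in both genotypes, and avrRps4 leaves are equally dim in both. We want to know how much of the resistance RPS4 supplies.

Before you answer "none," grow and infect another set at 24°C, measured beside the leaves. In cooler Columbia plants, backup defenses, partly from SNC1, can cover for the missing receptor. Two degrees can disable that cover while RPS4 keeps working, whatever instrument you use. Avoid 28°C, where wild type fails too. For each genotype, subtract mean log luminescence with avrRps4 from that with empty vector. The wild type's excess over the knockout estimates RPS4's contribution at that temperature. Laboratories disagree on this effect, so compare both temperatures yourselves before declaring the gene redundant.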